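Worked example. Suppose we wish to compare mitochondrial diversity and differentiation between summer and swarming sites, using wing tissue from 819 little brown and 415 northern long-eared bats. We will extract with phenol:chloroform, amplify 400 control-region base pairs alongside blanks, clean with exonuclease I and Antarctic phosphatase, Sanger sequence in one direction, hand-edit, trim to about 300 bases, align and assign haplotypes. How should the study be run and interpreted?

Mix summer and swarming samples across extraction batches and plates, confirm that the blanks are clean, and analyse each species separately.

One might wonder whether reading a single strand will create false haplotypes. A 400-base amplicon is well within a good Sanger read, trimming to 300 bases removes the poor ends, and a haploid marker normally gives single peaks that are easy to check. To change the comparison, errors would have to be common or concentrated in one type of site. An occasional miscall instead produces a singleton one step from a real haplotype, is equally likely in either group, and barely moves frequency-based statistics among hundreds of bats. One direction is sufficient, with ambiguous traces repeated during editing.

Calculate haplotype and nucleotide diversity for each site, rarefying haplotype richness to a common sample size. Estimate FST and ΦST among summer sites and among swarming sites, using analysis of molecular variance, and compare the two categories by permuting sites.

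Because mitochondrial DNA is maternally inherited, the results describe how maternal lineages are distributed. Similar values in both categories would give no evidence of extra mixing during swarming. Run the study as planned, and read higher diversity with lower differentiation at swarming sites as evidence that they gather bats from several summer colonies, while stronger summer structure is consistent with females returning to their natal areas.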